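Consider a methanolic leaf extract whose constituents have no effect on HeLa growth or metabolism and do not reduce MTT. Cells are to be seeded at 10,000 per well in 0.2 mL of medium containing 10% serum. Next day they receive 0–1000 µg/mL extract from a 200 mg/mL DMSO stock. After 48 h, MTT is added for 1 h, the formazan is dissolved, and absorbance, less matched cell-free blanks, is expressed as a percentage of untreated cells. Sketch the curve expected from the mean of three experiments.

The curve is essentially a horizontal line near 100% from 0 to 1000 µg/mL, with scatter of roughly 5–10% and at most a slight dip at the highest dose. No IC50 is reached.

The absorbance reflects the number of living cells and their ability to reduce MTT. The extract changes neither and makes no formazan itself, while the matched blanks remove any contribution from its colour.

The one other thing that rises with dose is DMSO, which the untreated cells lack, so its amount is worth calculating. Reaching 1000 µg/mL from 200 mg/mL is a 200-fold dilution, giving 0.5% DMSO, or 1 µL per well. At 500 µg/mL it is only 0.25%. HeLa cells in 10% serum generally tolerate these levels for 48 h with little loss of signal, and substantial inhibition usually takes around 1–2% or more. The solvent might take several percent off the last point, comparable to the scatter, but it is too dilute to produce a falling sigmoid. The sketch should therefore be drawn flat.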